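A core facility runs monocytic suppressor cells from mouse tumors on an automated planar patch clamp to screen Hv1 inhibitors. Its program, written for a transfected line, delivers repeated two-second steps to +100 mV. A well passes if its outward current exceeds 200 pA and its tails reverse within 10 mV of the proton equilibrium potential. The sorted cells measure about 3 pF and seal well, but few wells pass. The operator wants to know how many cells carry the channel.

**1. Do the failed wells lack Hv1?**

Not necessarily. Genuine currents here are often below 100 pA, and residual leak drags the reversal of tiny tails toward zero. Both filters therefore reject valid cells. Long steps may also shorten recordings, though this is poorly documented, so check well survival.

**2. What should the instrument run instead?**

Using strongly buffered solutions with impermeant ions (pH 6.2 inside, 7.4 outside), hold at −80 mV and ramp from −60 to +150 mV over two seconds, every 10–15 seconds. Fit I = aV + b to each sweep's linear, subthreshold segment from −60 to −30 mV. Subtract that line throughout, and average two or three stable sweeps near +145 mV.

**3. Which wells count?**

Count those with stable leak and baseline, current clearly above subtraction error, and reversible shrinkage at bath pH 6.4, 6.2 and 5.7. Threshold should climb about 40 mV per unit. Finish with 200 µM ClGBI, expecting roughly 75% block, which alone would not prove identity. Set cutoffs from pilot noise, and require no reversal potential.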